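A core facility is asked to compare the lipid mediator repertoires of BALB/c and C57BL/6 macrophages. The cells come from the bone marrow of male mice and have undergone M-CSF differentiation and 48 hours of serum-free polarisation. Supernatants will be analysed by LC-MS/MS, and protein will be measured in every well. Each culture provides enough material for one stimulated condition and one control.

Start with the amount recovered, which is roughly baseline plus the average induced net production rate multiplied by time. That rate depends on both the enzymes present and how well they are activated. A weak, brief trigger can therefore make a capable pathway look absent.

Ionophore A23187 at 2.5 µM for 15 minutes carries that risk in these macrophages. Sterile-filtered *Staphylococcus aureus*-conditioned medium over 3 hours typically builds up much more COX and 5-, 12- and 15-LOX product, although the contributions of stimulus and duration remain unresolved.

It follows that the sole stimulus should be conditioned medium, from one batch for both strains. Add 15 µL to cells in 1.5 mL PBS with 1 mM calcium chloride, incubate for 3 hours at 37 °C, and harvest into 3 mL ice-cold methanol containing deuterated standards.

Baseline comes from 1% uninoculated broth, giving for each class:

Induction = (stimulated amount/protein) ÷ (vehicle amount/protein).

Because findings are sparse and laboratory-dependent, verify this ratio locally, along with viability and a cell-free blank. Titrate exposure if ratios approach one or cells die.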